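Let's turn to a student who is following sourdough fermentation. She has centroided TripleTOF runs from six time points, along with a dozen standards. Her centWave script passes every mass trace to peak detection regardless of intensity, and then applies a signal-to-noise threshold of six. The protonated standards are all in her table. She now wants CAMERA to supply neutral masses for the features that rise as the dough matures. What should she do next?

Notice that every trace reaches peak detection, whatever its intensity. That tells us her prefilter is already off. With this instrument, we would otherwise worry about the default, which throws away traces without three scans of at least 100. It can strip out weak adducts and fragments while leaving protonated ions, and CAMERA needs a related pair to work out a mass. Her script cannot lose ions that way, so she can go straight on to ordinary annotation.

She builds the object with `xsAnnotate`, groups by retention time with `groupFWHM`, and runs `findIsotopes` and `findAdducts`. She repeats this with `groupCorr` before the adduct search, easing the cutoff if ions from one standard get pulled apart. Then she counts how many of her twelve masses are right. For any failure, she asks whether the partner went undetected, landed in another group, or had no matching rule.

Finally, she overlays the chromatograms behind each interesting assignment and keeps the unpaired features as possible protonated molecules.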